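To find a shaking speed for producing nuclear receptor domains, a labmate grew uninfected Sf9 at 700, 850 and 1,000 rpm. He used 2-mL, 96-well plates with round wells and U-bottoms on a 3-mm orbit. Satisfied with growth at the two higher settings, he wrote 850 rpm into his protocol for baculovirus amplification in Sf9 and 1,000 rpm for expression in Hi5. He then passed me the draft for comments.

Change both settings to 1,200 rpm, I told him. His series stopped short of the speed these plates need, and it used cells that hide the problem. Sf9 enlarge once infected and, like Hi5, can sink under shaking that suits healthy Sf9, so amplification cannot be left on a gentler setting.

As the exact optimum is not well established, he can try 1,000, 1,200 and 1,400 rpm with Hi5 and swollen, infected Sf9 at his working volumes. He should accept a speed only if it leaves no sediment, maintains viability and keeps the seal dry.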